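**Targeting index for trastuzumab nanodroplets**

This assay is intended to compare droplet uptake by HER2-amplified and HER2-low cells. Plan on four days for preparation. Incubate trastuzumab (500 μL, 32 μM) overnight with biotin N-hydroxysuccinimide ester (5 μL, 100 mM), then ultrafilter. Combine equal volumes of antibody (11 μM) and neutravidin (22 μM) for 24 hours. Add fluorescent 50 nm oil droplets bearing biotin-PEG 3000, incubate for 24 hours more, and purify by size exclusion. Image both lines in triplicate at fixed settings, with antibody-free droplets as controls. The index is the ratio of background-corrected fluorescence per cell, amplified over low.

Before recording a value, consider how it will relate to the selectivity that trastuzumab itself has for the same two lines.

The labelling step uses 500 nmol of ester for 16 nmol of antibody, about a 31-fold excess, and attaches biotin to amino groups without regard to position. Could this, or the neutravidin tether, block HER2 binding? To change the comparison, it would have to disable most of the binding sites on a droplet. Such conditions typically add roughly five to ten biotins among about ninety lysines, most of them far from the binding surfaces. Each antibody has two binding arms, the PEG spacer aids access, and a droplet can carry several antibodies. Any modest loss of activity also applies to the preparation used on both lines, so it should not erase their large difference in receptor number.

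Expect an index clearly above one, reflecting trastuzumab's own preference for the amplified line, while antibody-free droplets should give weak, broadly similar signals in both. Record the value with its replicate spread as the selectivity of the targeted droplets. It should agree with free antibody in direction, although particle uptake and antibody binding need not give the same numerical ratio.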